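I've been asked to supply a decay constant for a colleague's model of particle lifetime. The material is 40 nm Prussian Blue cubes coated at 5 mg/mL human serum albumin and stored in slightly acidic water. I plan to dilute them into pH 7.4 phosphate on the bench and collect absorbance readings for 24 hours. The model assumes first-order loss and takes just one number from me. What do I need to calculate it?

The constant comes from the fraction remaining, so my denominator matters most. I could use an equal dilution in water, but these particles lose about a fifth of their peak absorbance within seconds of meeting pH 7.4 phosphate, while the maximum slides from around 710 to 685 nm. That comes from a reversible acid-base change and doesn't belong in a decomposition rate.

How much would it matter? If the slow process takes a sixth in a day, as I'd expect with this coating, k = −ln(5/6), or about 0.18 per day. Against water I'd seem to have about two thirds left, giving roughly 0.4 per day. My colleague's predicted lifetime would be less than half what it should be.

So I need the instrument blanked and set to 690 nm before I add the stock. I'll mix, read at once, and keep the pH constant afterward. Then I'll plot ln[A(t)/A(0)] against time, with A(0) being that first phosphate reading, check that the plot is reasonably straight, and hand over the negative of its slope.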